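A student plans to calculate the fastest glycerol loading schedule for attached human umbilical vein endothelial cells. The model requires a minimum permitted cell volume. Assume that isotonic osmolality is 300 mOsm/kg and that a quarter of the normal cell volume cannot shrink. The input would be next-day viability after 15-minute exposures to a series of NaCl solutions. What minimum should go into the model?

Shrinkable volume varies inversely with osmolality, so a tolerated osmolality M gives a minimum relative volume of 0.25 + 0.75 × 300/M. Overestimating M therefore permits excessive shrinkage. In adherent bovine pulmonary artery endothelium, 15 minutes in sucrose leaves fewer viable cells than NaCl at equal calculated osmolality, though results differ across labs. Should these human cells behave likewise, salt would inflate M. Test both solutes on them at matched, measured osmolalities. If they disagree, take M from the more damaging one, calculate the schedule, and confirm it with complete loading and removal.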